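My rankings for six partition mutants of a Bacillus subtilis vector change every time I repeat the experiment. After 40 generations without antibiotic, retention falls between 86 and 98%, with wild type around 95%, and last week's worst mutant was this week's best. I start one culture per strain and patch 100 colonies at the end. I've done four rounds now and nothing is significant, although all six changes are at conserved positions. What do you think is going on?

You're most likely ranking sampling noise. With 100 colonies and true retention of 93%, chance alone gives roughly 88 to 98%, almost your entire range. The mutants could have real defects, but there's too little loss for this assay to separate them.

The next question is why loss is so low. The vector may have enough copies to be inherited well without partitioning, or the substitutions may simply be mild, which happens even at conserved positions. I'd proceed in this order:

1. Compare wild type with a complete par deletion in the same backbone before repeating all six. Passage for about 100 generations, sampling at the start and every 20. Each 1:1,000 dilution gives ten generations. Avoid long spells in stationary phase, when sporulation can complicate the counts.
2. If the deletion is also stable, fix the vector. Check its copy number and look for another stabilising system, then move the locus to a low-copy replicon that is unstable without it. More counting won't rescue a backbone that doesn't need par.
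3. If the deletion is clearly lost, test the mutants over that longer course, with four independent transformants each and both controls in every batch.
4. Score 300 to 500 colonies per sample by replica plating from nonselective plates, which roughly halves the counting error. Check for chains under the microscope and sample at a consistent stage with few of them, because a Bacillus chain scores as resistant if just one cell has the plasmid.
5. Fit log retention against generations to get one loss rate per culture, then compare each mutant with wild type using Dunnett's test. Treat cultures as your replicates.

Your existing rounds are still useful, since they argue against any mutant being severely unstable in this backbone. If all six still track wild type while the deletion falls away, try supplying the operon from a compatible low-copy plasmid to a test plasmid that keeps only the centromere, selecting just for the supply plasmid. In E. coli mini-F, this exposes defects that stay hidden when the genes sit beside their centromere. It may not carry over to Bacillus, so pilot a couple of mutants at an expression level where wild type is fully stable, and report both layouts. If they still don't separate, report them as having little or no effect under these conditions, with confidence intervals, and try charge reversals or double mutants.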